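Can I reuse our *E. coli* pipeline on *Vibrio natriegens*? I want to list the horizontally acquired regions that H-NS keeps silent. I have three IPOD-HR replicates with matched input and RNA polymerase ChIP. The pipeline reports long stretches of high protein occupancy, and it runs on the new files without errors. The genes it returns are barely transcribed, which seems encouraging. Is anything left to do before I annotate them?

**Best answer:** Yes, you need to call negative domains as well. IPOD measures recovery at an interphase, and some protein-bound DNA is depleted there. In *V. cholerae*, AT-rich acquired regions overlapping H-NS binding often form sustained troughs. The positive domains are also silent, but they are GC-richer and enriched for metabolic genes. Your list could therefore look convincing while omitting much of what you want, and relaxing the cutoff would not recover it.

1. Smooth your robust z-scores at 256 bp and at 512 bp.
2. Seed a domain where the 512 bp track's median over at least 1,024 bp tops the 256 bp track's 90th percentile, or its 75th for loose calls. Extend while the median clears that value, halting at zero crossings. These settings are starting points.
3. Multiply the scores by −1, calculate fresh thresholds and call again. Store the two classes separately.
4. Confirm that each negative domain is depleted in IPOD versus input before polymerase subtraction. The subtraction itself can dig troughs at heavily transcribed genes.
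5. For both classes, demand low polymerase occupancy, agreement among replicates and sufficient uniquely mapped input. Mask poorly mapped repeats as missing.
6. Before filtering by composition, test each class against the remaining genome for AT content, mobile elements and any known H-NS sites, using length-preserving permutations. Look directly at the sign of any known silenced island.

In your organism the negative class is the leading H-NS candidate, but report both. The *V. cholerae* assignment rests largely on ChIP-seq from another strain, so seek binding or deletion evidence of your own. In an *hns* deletion, examine each wild-type interval for more polymerase and more RNA, since only some may respond. A trough caused by H-NS should rise when the protein is gone.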